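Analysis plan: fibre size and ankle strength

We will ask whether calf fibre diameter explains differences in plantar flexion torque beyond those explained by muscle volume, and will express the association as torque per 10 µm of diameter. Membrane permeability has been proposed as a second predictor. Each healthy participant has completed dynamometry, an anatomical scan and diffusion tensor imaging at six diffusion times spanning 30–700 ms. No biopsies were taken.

The slope depends on absolute diameters, so we will calibrate D0 in the random permeable barrier model. Equating it with axial diffusivity would probably overestimate it, reducing diameters and increasing permeability. Free fits to regionally averaged radial diffusivity will supply a cohort ratio of D0 to long-time axial diffusivity, anticipated near 0.9. Voxel fits will use that ratio times individual axial diffusivity, with τ restricted around regional values. Because arbitrary parameters also yield credible diameters, we will cross-check the slope using the regional free fits. Permeability will be excluded as a predictor, since it mainly restates D0 and our τ limits.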